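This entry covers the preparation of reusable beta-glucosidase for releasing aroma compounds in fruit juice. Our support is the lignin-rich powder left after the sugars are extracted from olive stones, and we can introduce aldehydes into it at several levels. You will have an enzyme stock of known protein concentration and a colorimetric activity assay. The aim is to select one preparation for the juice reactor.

1. Make about 1.5 mmol/g of aldehyde your default. This choice matters most. Light activation protects enzymes on agarose, but here it can sharply cut activity, probably by leaving hydrophobic surface free to inactivate them.

2. If powder allows, include a lower and a higher level, all at 5 mg protein per gram and equal contact time. The evidence on density is narrow, with no established optimum or benefit beyond 1.9 mmol/g.

3. Treat one portion with sodium borohydride and wash it before adding enzyme. With the aldehydes gone, any substantial uptake reveals adsorption by the powder itself.

4. Rank preparations by activity per gram of washed solid, because inactivated enzyme also disappears from the liquid. Record yield as (offered activity − supernatant activity) / offered activity, and recovery as bound specific activity / free specific activity.

5. Mask the surface when yield is high, recovery is poor and the control binds strongly. Incubate aldehyde-bearing powder overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, and wash. Bind enzyme for one hour in 10 mM phosphate at pH 8, since low salt favors ionic attachment. If you need covalent attachment, graft glucosamine and oxidize it with periodate instead. Do not count on ethanol, glycerol or detergent in the binding buffer as a substitute.

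6. Wash a sample of reversibly bound enzyme with 3 M sodium chloride and then ethanol, and run both washes on a gel. Protein that only ethanol releases still had hydrophobic contacts.

7. Run repeated reactions in juice, because its acidity may weaken ionic binding.

8. Change carrier if recovery stays negligible after coating, since some enzymes do not tolerate lignin. Even a good preparation may retain less than a fifth of its free specific activity.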